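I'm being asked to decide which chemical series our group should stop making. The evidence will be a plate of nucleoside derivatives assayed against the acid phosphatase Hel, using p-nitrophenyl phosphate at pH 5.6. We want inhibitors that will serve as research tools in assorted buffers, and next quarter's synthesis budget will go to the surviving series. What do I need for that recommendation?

Cutting a series means trusting its negatives, and this plate can't justify that. Cyclic AMP stimulates Hel at pH 5.6 yet inhibits it at pH 8. I don't know whether our derivatives do likewise, so I could be cancelling a useful series.

I'll request both pH values for every candidate, comparing each blank-corrected rate with a ligand-free control in its own buffer and allowing extra time if pH 8 is slow. Any series with reproducible inhibition in either condition stays in the budget while we confirm it at our working pH and in our working buffer.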